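How can a strong effect leave so little trace in a careful measurement? Movement researchers see it when estimating how people correct their aim. A session includes an early stretch of learning the task, and those big errors pull down the correction rate that later trials would reveal.

Protein researchers see it when an enzyme remodels only the sliver of complexes attached to it. Measured together, the complexes seem unchanged, and the effect emerges only when the attached ones are isolated. In each case, one number has been made from different populations.

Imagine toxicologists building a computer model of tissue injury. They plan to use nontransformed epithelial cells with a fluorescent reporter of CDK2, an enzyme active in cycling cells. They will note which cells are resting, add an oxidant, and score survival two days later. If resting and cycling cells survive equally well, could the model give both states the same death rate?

The model needs a rate for each state, but each measured group covers two days in which states can change. Stress sends many of these cycling cells into rest, or quiescence, which improves their survival. The group thus spans two phases, like the aiming session, and its remaining cyclers can be outnumbered, like the remodelled complexes. A shared rate could make continued division look far safer than it is.

A tie between pretreatment groups cannot justify that choice. The team should keep reading CDK2 throughout and estimate survival for already quiescent, converting and persistently cycling lineages. Since converting requires staying alive, they should also compare deaths from a fixed time after most conversions. Cells lacking p21, a protein needed for spontaneous quiescence, provide a further test. If rest protects, the oxidant should kill more of them than normal cells, after allowing for untreated death rates.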